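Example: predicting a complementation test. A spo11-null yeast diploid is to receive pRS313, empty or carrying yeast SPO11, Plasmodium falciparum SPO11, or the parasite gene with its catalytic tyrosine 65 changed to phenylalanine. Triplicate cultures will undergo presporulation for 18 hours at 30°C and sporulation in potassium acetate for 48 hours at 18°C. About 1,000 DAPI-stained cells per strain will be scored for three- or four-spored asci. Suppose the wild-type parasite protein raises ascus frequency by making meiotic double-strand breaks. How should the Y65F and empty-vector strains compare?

Spo11 cuts DNA by using its catalytic tyrosine's hydroxyl group to attack the phosphodiester backbone. Phenylalanine lacks that hydroxyl, so Y65F cannot make breaks. If breaks are how the parasite protein raises ascus frequency, the mutant should lose that benefit.

Might the substitution also stop the protein accumulating? Removing one oxygen atom is a conservative change that usually preserves folding. In any case, an absent protein and an inactive one both leave these cells without breaks, so the prediction is the same. There is also no endogenous Spo11 for the mutant to interfere with.

The baseline need not be zero, because spo11-null cells can pass through meiosis and form asci, although poor chromosome segregation leaves most spores inviable. With about 1,000 cells scored, sampling error is at most roughly three percentage points either way, and cultures will add some variation.

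The Y65F and empty-vector strains should therefore give about the same frequency of three- or four-spored asci, both below the strains carrying wild-type parasite or yeast SPO11.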